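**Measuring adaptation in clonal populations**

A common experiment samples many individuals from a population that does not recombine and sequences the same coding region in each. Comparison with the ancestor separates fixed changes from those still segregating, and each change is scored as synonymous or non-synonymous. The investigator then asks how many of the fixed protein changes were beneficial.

Subtract the expected non-adaptive fixations: a = kA − kS × PA/(PS + 1), where k denotes divergence, P polymorphisms, A non-synonymous and S synonymous. Restricting P to derived frequencies of 15–75% seems cautious, but tends to overestimate adaptation when sweeps fix weakly deleterious mutations, because it discards the high-frequency variants that record this process.

Let the dominant process set the window. If sweeps occur and rare variants are disproportionately non-synonymous, count all unfixed variants at or above 15%. If competing beneficial mutations instead linger near fixation, retain 15–75%. Where background selection dominates, either window may fall far short.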